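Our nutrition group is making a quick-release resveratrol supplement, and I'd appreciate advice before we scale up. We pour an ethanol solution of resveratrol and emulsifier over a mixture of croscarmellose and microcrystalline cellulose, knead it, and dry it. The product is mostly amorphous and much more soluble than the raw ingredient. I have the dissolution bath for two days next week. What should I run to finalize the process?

Make a fresh batch with only croscarmellose in the wet mix, stirring in the microcrystalline cellulose once it has dried. Run it against your current product, keeping composition and sieve cut equal, and include a dry blend. Choose by the earliest samples.

Being amorphous and soluble doesn't ensure quick release. Cellulose present during drying sometimes cuts early dissolution by around half, a loss that extra emulsifier may not recover. In other formulations it outperforms dry blending. Experience across labs is divided, so let these three curves settle it for resveratrol.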